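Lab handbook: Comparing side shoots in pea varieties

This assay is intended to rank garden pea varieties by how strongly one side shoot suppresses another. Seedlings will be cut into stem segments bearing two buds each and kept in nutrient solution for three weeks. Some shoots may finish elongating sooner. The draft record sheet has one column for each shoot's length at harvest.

1. Add columns for daily readings of both shoots. In Arabidopsis SIP1pin1smxl678 explants, the dominant bud often stops and the second then grows, concealing the early imbalance. Should peas do likewise, harvest lengths could put a variety too low in the ranking.

2. Record the percentage of segments with a growing bud, and score only those, because two dormant buds also look equal. The Arabidopsis cutoff is growth above 2.5 mm/day, so adjust it to suit peas.

3. Calculate the relative growth index at harvest as longer length divided by combined length. This summarizes final balance, from 0.5 for equality to 1 for complete dominance.

4. Graph upper against lower shoot length for each segment, connecting the days, to expose growth order. Shared growth follows the diagonal, and dominance follows an axis. Leaving an axis for the diagonal marks a change of growing shoot.

5. Let the graphs decide the report, since they supply no corrected score. Without such changes, rank by the index. With them, present graphs and index together, and do not label low-scoring varieties weak competitors.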